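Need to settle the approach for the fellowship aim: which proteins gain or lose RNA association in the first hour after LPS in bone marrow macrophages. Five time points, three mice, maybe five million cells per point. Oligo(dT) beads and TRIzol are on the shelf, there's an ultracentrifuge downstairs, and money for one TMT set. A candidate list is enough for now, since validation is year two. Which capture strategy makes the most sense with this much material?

I'd use OOPS, the TRIzol interphase method, with mild formaldehyde crosslinking. Five million macrophages is lean but should suffice, whereas oligo(dT) capture usually needs tens of millions and gradients would eat your TMT channels. Formaldehyde can recover much more protein than UV, which links only a small fraction of binders. It can also capture indirect partners, so confirm hits with UV in year two.

Rinse with PBS, fix in 0.1% formaldehyde for 10 minutes at room temperature, quench with 125 mM glycine for 5 minutes, and lyse in 1 mL TRIzol. Purify the interphase three times, heat at 95°C for 20 minutes, cool, digest with RNase A/T1, re-extract, and clean up the organic phase by SP3.

Run TMTpro 18-plex with your fifteen samples and three uncrosslinked controls, treating mouse as a blocking factor. Save 5% of each lysate to check later whether hits, especially induced ones like TTP, simply changed abundance.

Macrophages may behave differently from HEK293T, so pilot on spare cells beside UV (254 nm, 400 mJ/cm², uncovered on ice), blotting for RNase-dependent HuR recovery without histone H3 or actin. Oligo(dT) is better only if you specifically need mRNA binders and can pool more cells.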